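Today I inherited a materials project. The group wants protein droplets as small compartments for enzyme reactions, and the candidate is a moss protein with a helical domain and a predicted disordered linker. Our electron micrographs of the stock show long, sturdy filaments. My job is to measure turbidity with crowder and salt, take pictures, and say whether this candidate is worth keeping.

I shouldn't reject it on clumps alone, because crowding can aggregate intact filaments whose subunits would make droplets. First I'll find the least urea that breaks the filaments (light scattering) yet spares the folded domain (circular dichroism), provided such a window exists. Supposing that is 3 M, I'll premix protein in 4 M, then add an equal volume of double-strength PEG and salt containing 2 M, so dilution doesn't permit reassembly. I also want a variant that cannot polymerize. If it condenses without urea, denaturation is an unlikely explanation.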